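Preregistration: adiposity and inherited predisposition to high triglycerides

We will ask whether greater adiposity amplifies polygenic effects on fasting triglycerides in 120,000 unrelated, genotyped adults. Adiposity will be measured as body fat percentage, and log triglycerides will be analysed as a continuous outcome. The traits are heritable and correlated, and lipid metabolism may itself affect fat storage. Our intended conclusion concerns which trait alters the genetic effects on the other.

Primary test. A random 80% of participants will supply weights for the triglyceride additive score (S_add), its variant-by-adiposity score (S_int) and the adiposity additive score (S_fat). In the other 20%, we will test the product in:

log triglycerides ~ S_add + adiposity + S_int + S_int×S_fat + covariates

Rationale. The conventional product, S_int×adiposity, yields false positives when triglycerides modify genetic effects on adiposity enough to explain around a tenth of its variance. That product then includes the outcome. S_fat excludes the term responsible.

Opposite direction. We will repeat both scans and the test with the traits interchanged, using a threshold of 0.025 for each. Significance in just one will count as provisional support, given that power may differ between them.

Calibration. Using participants' genotypes, we will simulate no interaction and plausible one-way interactions in each direction, reproducing heritabilities, correlation, skew and residual variance patterns. Both products will be evaluated both ways.

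Decision rule. We will propose a direction only if simulated false positives are near 5% at the 0.05 level and power is useful in both directions. Otherwise, we will declare it unresolved.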